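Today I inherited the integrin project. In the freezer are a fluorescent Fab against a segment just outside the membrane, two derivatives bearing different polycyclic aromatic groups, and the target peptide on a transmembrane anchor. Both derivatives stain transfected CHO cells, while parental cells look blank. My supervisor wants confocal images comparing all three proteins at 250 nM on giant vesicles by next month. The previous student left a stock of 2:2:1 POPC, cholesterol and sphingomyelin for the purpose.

That stock copies a cell's lipids but omits its sugar coat, which is probably what keeps the parental CHO cells blank. On naked vesicles, both derivatives could produce convincing rings with no integrin peptide present. I cannot count on tight packing to stop them, because cholesterol actually increases this sticking. I will supply a polymer layer with DSPE-PEG2000.

1. My provisional recipe is 38.8 mol% POPC, 38.8 mol% cholesterol, 19.4 mol% sphingomyelin and 3 mol% PEG-lipid, with a little POPC swapped for fluorescent lipid.

2. Most of my effort goes into peptide-free blanks at 0, 1, 2, 3, 4 and 5 mol% PEG-lipid, holding the remainder at 2:2:1. Whichever derivative sticks more to bare vesicles goes onto the whole series at 250 nM for 15 minutes, with the parent Fab in parallel. I will score at least 20 equatorial sections per condition as rim divided by background, where 1 indicates undetectable binding.

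3. I will adopt the first level that makes the derivative indistinguishable from the parent. Plain POPC needs a separate series and may take 5 mol%.

4. Only then will I add integrin peptide to the solvent mixture, at 1:250 peptide to lipid, ahead of electroformation.

5. I must order a version with the key contact residues changed to alanine. All three proteins will be imaged on PEGylated blank, mutant and wild-type vesicles. Any signal should be confined to wild type, just as staining is confined to transfected cells.

6. I will also put the epitope into PEGylated POPC. If the parent binds there but not in the cholesterol mixture, the thicker, stiffer membrane may simply be hiding the segment, and I should not assume the preparation failed.

Experience with this recipe extends to only one Fab, so my blanks decide the final percentage. The figure can claim cell-like specificity, but not equal affinity or proof of what protects cells. Any measurement of the derivatives' own affinity for lipid belongs on PEG-free vesicles.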